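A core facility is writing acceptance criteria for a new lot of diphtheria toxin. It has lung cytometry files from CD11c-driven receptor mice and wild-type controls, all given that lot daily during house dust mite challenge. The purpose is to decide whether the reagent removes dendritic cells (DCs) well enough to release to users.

**1. Should unchanged MHCII+CD11c+ and CD11b+ counts disqualify the lot?**

No. CD64+ inflammatory DCs can overshoot control numbers, entirely concealing the removal of conventional DCs.

**2. What should determine acceptance?**

Count XCR1+ cDC1s and CD26-high Mgl2+ cDC2s per lung. For each, calculate 1 − (receptor-mouse mean / wild-type mean). Substantial losses show activity even when totals hold steady.

**3. Is concealment certain with mite allergen?**

No, the evidence is limited to fungal allergy in one strain. Count CD26-low CD64+ DCs separately and compare their gain with the conventional loss.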